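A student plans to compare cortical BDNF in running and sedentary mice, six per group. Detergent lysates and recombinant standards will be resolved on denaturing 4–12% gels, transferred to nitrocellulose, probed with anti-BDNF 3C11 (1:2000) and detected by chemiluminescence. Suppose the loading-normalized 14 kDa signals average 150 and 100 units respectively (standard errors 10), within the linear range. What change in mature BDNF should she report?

The comparison depends on whether light at 14 kDa reflects mature BDNF. Detergent releases BDNF from vesicles, and denaturation separates its dimer into monomers of about that size, well clear of proBDNF at roughly 32 kDa. Some small protein may stick to tubes or pass through nitrocellulose, but similar fractional losses cancel in the ratio.

One concern is that the antibody might bind another protein of similar size, which comigration with a standard cannot exclude. However, 3C11 is a well-characterized monoclonal suited to denatured BDNF, and nothing here suggests such a contaminant. A constant background would also understate the increase: 20 units in both groups would make the true rise about 63%. To create the whole difference, the contaminant would itself have to rise with running by half the sedentary signal, which is unlikely.

The detection reagents can also respond to the tissue. An anti-mouse secondary binds endogenous immunoglobulin, but its chains run near 25 and 50 kDa, outside the measured band. Heme can catalyze luminol oxidation, and both globin and cytochrome c run near BDNF. Globin largely loses its heme on denaturation, however, while cytochrome c retains it but is a far weaker catalyst than horseradish peroxidase. Even if cytochrome c supplied a fifth of the sedentary signal, it would have to rise 3.5-fold to explain the result, which is implausible in cortex after exercise.

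She should report about a 50% increase in cortical mature BDNF in runners, or 1.50-fold with a propagated standard error of about 0.18. The difference is 50 units with a standard error of 14, giving a 95% confidence interval of roughly 18 to 82 units (t ≈ 3.5, 10 degrees of freedom, p ≈ 0.005).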